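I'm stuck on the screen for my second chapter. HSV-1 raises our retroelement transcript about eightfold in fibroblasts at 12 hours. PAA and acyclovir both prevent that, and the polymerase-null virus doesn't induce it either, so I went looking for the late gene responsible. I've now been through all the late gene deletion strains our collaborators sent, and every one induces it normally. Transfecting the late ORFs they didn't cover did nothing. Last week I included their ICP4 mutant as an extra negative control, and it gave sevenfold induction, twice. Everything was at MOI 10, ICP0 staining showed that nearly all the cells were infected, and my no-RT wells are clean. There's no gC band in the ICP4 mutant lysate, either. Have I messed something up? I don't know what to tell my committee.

I doubt you've messed up. My best bet is that induction depends on the amount of viral expression. PAA, acyclovir and the polymerase null share a confound: fewer templates make much less viral RNA overall. ICP4 mutants don't replicate either, but overproduce immediate-early transcripts. That would explain both your apparent replication dependence and your empty late gene screen.

First run genome qPCR to exclude replicating revertants, although absent gC already argues against them, and confirm induction by a second assay, such as a Northern blot.

Next compare wild type, wild type plus PAA, the polymerase null and the ICP4 mutant by RNA-seq. Add spike-ins to equal total RNA before ribosomal depletion, check that rRNA stays steady, and calculate viral reads per million spike-in reads, since differing host shutoff distorts library-size normalization.

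A correlation with total RNA could still reflect one protein's dose, so blot serial dilutions of those 12-hour lysates for ICP0, which counteracts chromatin silencing, and ICP27. Request d109, which expresses no immediate-early proteins, to test whether entry suffices, plus single ICP0, ICP22 and ICP27 deletions and their parents. If only d109 fails, overall amount becomes the working hypothesis, though redundancy remains possible.

If a single deletion fails, express that protein, preferably by inducible lentivirus because fibroblasts transfect poorly. For ICP0, include a RING mutant and d106, which retains only ICP0 among the immediate-early proteins. For ICP27, check for readthrough from an upstream host gene, which it promotes.

Tell your committee that the screen found no responsible late gene, that induction can occur without late expression and apparently without replication, and that you are now testing amount against identity. That is a good basis for a chapter.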